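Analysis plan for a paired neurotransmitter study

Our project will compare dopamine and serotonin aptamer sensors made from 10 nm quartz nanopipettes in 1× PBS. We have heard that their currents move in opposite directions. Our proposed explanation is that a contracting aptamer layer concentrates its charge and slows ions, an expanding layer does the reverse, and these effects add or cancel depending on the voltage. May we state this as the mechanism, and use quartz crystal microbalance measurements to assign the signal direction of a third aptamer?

We will offer the mechanism as a hypothesis only, and will not use it to assign the third sensor's direction.

The behavior itself can be stated firmly. Both sensors respond at positive bias, pipette relative to bath, where the current is smaller. Dopamine reduces that current and strengthens rectification. Serotonin, with the same charge, increases it and weakens rectification. The apparent absence of a trend at negative bias is less secure.

It is also true that binding contracts the dopamine aptamer layer on a flat surface and elongates the serotonin aptamer. The link from those motions to the currents remains unproven, because each fold could instead alter the tip's open area and charge in its own way. A microbalance measurement would not separate these explanations.

The analysis will therefore proceed as follows.

1. We will use openings near 10 nm for layers about 5 nm thick, starting there for the third aptamer if its size is similar.
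2. Every sensor and its scrambled-sequence control will be swept from −0.5 to +0.5 V in repeated blanks and ascending standards.
3. Dopamine standards will run from the femtomolar range to beyond 1 nM, around which the response saturates at a drop of roughly a tenth. The other working ranges will be found empirically.
4. At each polarity we will compute I/I₀ − 1, where I₀ is the mean blank current at that voltage, and compare it with blank drift and the control.
5. Dopamine and serotonin will be calibrated at +0.5 V. A flat negative branch alone will never exclude a pipette.
6. For the third aptamer, whose polarity pattern may differ, we will examine the low-current branch first and then the other.

We will take the third sensor's direction from its own sweeps and calibrate it where its sequence-specific trend most clearly exceeds drift.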